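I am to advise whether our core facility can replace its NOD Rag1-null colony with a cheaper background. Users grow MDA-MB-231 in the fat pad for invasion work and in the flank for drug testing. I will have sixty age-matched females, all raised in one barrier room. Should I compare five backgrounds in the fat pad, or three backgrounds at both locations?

People will ask about housing differences between suppliers, but these animals all come from the same room.

What bothers me is using evidence from one setting to approve a substitution in two. A graft experiences only certain aspects of its host, and which ones count can change with the tissue. Agreement in one place, however precise, doesn't establish agreement elsewhere.

Here the five-strain survey could easily return five similar curves. I would recommend closing the NOD colony, and our drug testers might then struggle with small tumors, because this line tends to grow best subcutaneously in NOD and poorly in C57BL/6. Perhaps mammary tissue supplies support that restrictive hosts otherwise lack, but that is untested. Nor could I get by with flanks alone. On limited evidence, loss of host integrin α11 affects this line in the fat pad with nothing detectable under the skin.

I'll take the second design, since either site alone can conceal a host difference. NOD, BALB/c and C57BL/6 should span the range. I'll randomize within each to flank or fourth fat pad, after checking against pilot variance that ten per group is enough. Every mouse gets 2.5 million cells in 100 µL of phosphate-buffered saline. I'll compare sites near day 21, test the strain-by-site interaction, and use NOD against C57BL/6 in the flank as my positive control. Each user group will get its own strain ratios and confidence intervals, with a recommendation limited to its site, dose and duration.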